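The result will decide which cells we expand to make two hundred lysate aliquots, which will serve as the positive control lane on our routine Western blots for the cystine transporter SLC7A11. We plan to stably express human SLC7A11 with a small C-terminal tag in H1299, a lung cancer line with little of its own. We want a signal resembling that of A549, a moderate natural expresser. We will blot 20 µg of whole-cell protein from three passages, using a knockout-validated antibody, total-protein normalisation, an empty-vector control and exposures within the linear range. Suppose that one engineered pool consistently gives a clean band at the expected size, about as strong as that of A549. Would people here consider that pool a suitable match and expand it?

Two hundred lanes at 20 µg come to 4 mg of protein. At roughly 0.2 ng per cell, you need about twenty million cells, or a few large dishes. Even with five lanes' worth in every aliquot, that is only five or six doublings from two million cells. A pool can drift as low expressers outgrow high ones, but if half the cells grew 10% more slowly, their share would fall only to about 40% over that expansion. Your three consistent passages argue against anything much faster, and drift ends once the cells are lysed.

SLC7A11 does carry a metabolic cost, because importing cystine exports glutamate and reducing it consumes NADPH. This can kill strongly expressing cells when glucose runs out. Your pool, though, averages about the level that A549 tolerates, and it only needs to grow for a week or so in ordinary medium. That average could conceal a mixture of strong and weak expressers, which would matter in a study of transport or stress responses. Here each lane combines about a hundred thousand cells, so the average is exactly what you need.

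As for whether the band is a fair match, a small tag adds around 1 to 3 kDa, giving at most a slight shift from the native protein. The knockout-validated antibody and empty-vector lane establish its identity, while total-protein normalisation and linear exposures rule out a match produced by unequal loading or saturation. Even if the tag altered antibody binding twofold, you are choosing the pool for the signal it gives with that antibody, and you will have measured that directly. The clean band also shows that your preparation handles this membrane protein well enough.

Yes, I would call that pool a suitable match, and I am confident about it for this purpose. It gives you a reproducible band of the right identity, size and strength, so go ahead and expand it for your two hundred aliquots.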